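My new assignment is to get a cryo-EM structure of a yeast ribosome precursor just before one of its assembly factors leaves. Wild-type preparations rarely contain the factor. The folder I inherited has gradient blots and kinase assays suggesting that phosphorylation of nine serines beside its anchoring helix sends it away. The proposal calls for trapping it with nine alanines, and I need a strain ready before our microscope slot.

My structure depends on occupancy, and nine alanines might weaken the anchor enough to let the factor leave anyway. A smaller change could block phosphorylation while preserving its grip.

I will build the conserved kinase-consensus subset, overlapping pairs within it and that subset plus one neighbour in parallel with the full mutant. Whichever shows the highest bound fraction on gradients, with stalled maturation, goes onto grids. Support for this reversal is limited to one factor, so I will keep the nine-site version in contention and compare salt resistance before scaling up.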